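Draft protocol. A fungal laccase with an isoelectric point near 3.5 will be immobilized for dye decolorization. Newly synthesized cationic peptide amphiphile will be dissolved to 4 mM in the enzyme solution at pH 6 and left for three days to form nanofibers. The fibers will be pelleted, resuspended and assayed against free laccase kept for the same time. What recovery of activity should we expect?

Comments. Poor capture is the obvious concern, but at pH 6 the enzyme and fibers carry opposite charges, which favors binding. Less obvious is that the catalyst sits in the vessel while its support is still being made. Anything present at that stage is bathed in free building blocks, whose greasy and charged parts are more available to a protein than they will be after packing.

With RubisCO, some cationic peptides inhibit as monomers while their assembled forms are nearly harmless, and co-assembly costs roughly tenfold in active loading. For laccase this is only a suspicion, so no figure can be promised. If it applies, recovery will be low despite good capture, and you could wrongly blame the fibers. Your new peptide might also do worse than an old, partly assembled batch. I would revise as follows.

1. Assay laccase alone, with just-dissolved peptide and with isolated fibers, keeping peptide concentrations equal. Monomer inhibition should show up in the second sample only.
2. If it does, form the fibers at 4 mM without laccase, with brief sonication and three days at room temperature.
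3. Spin at about 400,000 g for an hour at 4 °C. Discard the supernatant, which holds the leftover monomer, and resuspend in fresh buffer.
4. Now add laccase and incubate for 16–20 hours at 4 °C. Pellet again, and measure protein and activity in both fractions.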